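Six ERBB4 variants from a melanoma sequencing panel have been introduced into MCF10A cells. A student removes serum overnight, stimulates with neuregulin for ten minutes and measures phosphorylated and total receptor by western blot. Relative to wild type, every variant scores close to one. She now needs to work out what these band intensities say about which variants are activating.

A hasty verdict of "six non-activating variants" would mistake similarity in one condition for similarity in all conditions.

The phospho band, P, depends on how much receptor is present and how heavily it is phosphorylated at lysis. Dividing by the total band, T, corrects for amount. Thus R = (P/T for the variant)/(P/T for wild type) compares phosphorylation per receptor, but only under the treatment those cells received.

Her R describes the first minutes after sudden stimulation. A growth advantage develops over days of limited growth factor, and a variant can exceed wild type there while matching it after a pulse. R must therefore be measured under the deprivation used to test growth.

The comparison needs sound starting material, so use early passages and verify expression, which can drift in wild-type lines during long culture with EGF. Plate variants, wild type, vector and S303F thinly in complete medium. Next day, wash and begin EGF withdrawal, preserving 10% serum and the remaining supplements. Keep one set without ligand and another in 50 ng/mL neuregulin-1β throughout, with matched feeding. Lyse eight days later.

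Measure P, T and a loading control, and compute R separately for each medium. Because withdrawal can shift T, report it too. Look for corroboration in phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK.

To connect signal with behaviour, grow 2,000 cells per well in 96-well plates under identical conditions. Express day 8 viability over day 0 viability relative to wild type, since normal ERBB4 also supports growth with neuregulin.

An R reproducibly above one indicates activation, preferably backed by growth. An R near one is interpretable only if the known activator S303F separates, and it still requires another model, such as Ba/F3 without IL3.

Deprivation may favour ERBB4-reliant cells, but that mechanism is unproven. Neither a cutoff nor the best duration is established, so check timing by sampling S303F and wild type on several days.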